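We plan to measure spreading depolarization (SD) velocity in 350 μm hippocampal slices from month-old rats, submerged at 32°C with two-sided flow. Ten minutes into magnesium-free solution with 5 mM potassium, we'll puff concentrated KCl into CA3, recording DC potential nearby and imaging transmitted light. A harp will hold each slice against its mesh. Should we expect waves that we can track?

Drift is the common worry when imaging under flow, but the harp secures your slices. A less obvious question is whether this preparation will supply the event, since a bath that sets something off in one species may fail in another. Left to themselves in this solution, submerged rat slices mostly give seizure-like events and almost no SD, whereas mouse slices with two-sided flow usually give SD.

That shortfall concerns SD that has to start spontaneously, though, and yours doesn't. The KCl puff depolarizes a patch of tissue directly, which is a standard way of starting SD in submerged rat slices. So yes, expect a negative DC shift and an optical front moving away from the pipette at a few millimetres per minute. Use your rats and chamber as planned, and calculate velocity from the front's position in successive frames.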